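A chemist naturally assumes that a crystal contains the compound that was dissolved. Yet over weeks in wet ethanol, a normally stable trifluoromethyl group can become a carboxylic acid, so the X-ray data describe a different molecule.

Frozen plasma changes too. Over many months, apolipoprotein F leaves the LDL particles that carried it, and assaying those particles underestimates their original load. In both cases, waiting alters the material.

**Exercise**

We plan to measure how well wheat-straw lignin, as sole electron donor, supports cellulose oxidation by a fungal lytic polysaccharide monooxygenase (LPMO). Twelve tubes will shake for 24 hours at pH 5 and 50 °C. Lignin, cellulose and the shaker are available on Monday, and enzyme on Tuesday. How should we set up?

**Solution**

The schedule invites us to leave ingredients together, giving them time to change. Wet lignin and cellulose would correspond to the crystallising solution or stored plasma. Soaking sounds helpful, since dissolved phenolics appear to carry the electrons. However, a warm day before enzyme addition can lower oxidized sugar yield even with nothing removed, and we would underrate the lignin. The cause is unknown.

Keep the lignin dry until Tuesday, then combine 10 mg/mL lignin, 2% swollen cellulose, buffer and enzyme together. Do not soak and wash it, which can leave only traces of activity. Results differ between laboratories, so check with replicate tubes premixed on Monday, giving both sets 24 hours with enzyme.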